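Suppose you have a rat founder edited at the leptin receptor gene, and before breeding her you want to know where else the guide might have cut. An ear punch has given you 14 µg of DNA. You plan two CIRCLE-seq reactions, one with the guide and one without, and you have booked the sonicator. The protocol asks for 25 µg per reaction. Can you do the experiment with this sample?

A quick calculation says you are 36 µg short, and its mistake is to treat recovery as a constant. Each reaction uses only 250 ng of circles. How much DNA you spend making them can depend heavily on how you break it.

Why might that be? A fragment survives exonuclease treatment only with adapters on both ends, so halving ligation efficiency quarters the yield. Sonication may leave ends that ligate poorly, although that explanation is untested.

So before you go back to the rat, try enzymatic fragmentation. Put the DNA in EDTA-free buffer, because EDTA inhibits the enzymes. Use spare DNA, extracted the same way, to find the digestion time that gives 300 bp. Then carry 4 µg through to purified circles and calculate the fraction recovered.

Your total requirement is 500 ng divided by that fraction. With 14 µg, you need about 3.6%, and several percent is a reasonable hope. The evidence is limited, so trust your pilot, and take more tissue only if it says you must.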